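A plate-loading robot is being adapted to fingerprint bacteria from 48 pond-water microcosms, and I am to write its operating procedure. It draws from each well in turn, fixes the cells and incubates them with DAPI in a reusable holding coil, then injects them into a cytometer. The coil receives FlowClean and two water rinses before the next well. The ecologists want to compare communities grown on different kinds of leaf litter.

Although the wells are separate, all the staining happens in one coil. Anything left there joins the next microcosm, whether it is cells or cleaner. Filling the wash bottle with undiluted FlowClean seems thorough, but it clears cells scarcely better than water and can warp DAPI fingerprints. Even a tenfold dilution can warp them. The likely cause is residual detergent and protease working on cells during incubation, and the ecologists could mistake the effect for biology.

My procedure will read as follows.

1. Make a 1% wash from 10 mL FlowClean and 990 mL ultrapure water.
2. After each well, send it through the probe, syringe, valve ports, coil and cytometer line. Flush all of them twice with ultrapure water.
3. Switch on three to four hours ahead, as early counts can wander. Track stability with pre-fixed cells, since live ones change in buffer. Avoid prolonged stirring, which can split even fixed aggregates into more events with lower forward scatter.
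4. Before the first plate, process about ten alternating pairs of working-density sample and ultrapure water, staining included. Run available member isolates individually too, because species differ in how much they carry over.
5. Divide each blank's cell concentration by that of the sample before it and multiply by 100. Expect roughly 1–4%, and do not set 0.1% as the pass mark.
6. Compare DAPI versus forward-scatter patterns against hand-prepared aliquots and runs washed with water alone. Adopt the lowest strength that gives near-minimal carryover and patterns within replicate variation.
7. Treat a population as possible carryover if it has only a few percent of the concentration it had in the previous well.
8. Continue normal cytometer maintenance.

Experience with this dilution is limited to one setup and a few species, and does not cover lower strengths or more rinses. Our coil and sticky litter samples could behave differently, so steps 4 to 6 are required, and must be repeated if we change the stain or cleaner.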